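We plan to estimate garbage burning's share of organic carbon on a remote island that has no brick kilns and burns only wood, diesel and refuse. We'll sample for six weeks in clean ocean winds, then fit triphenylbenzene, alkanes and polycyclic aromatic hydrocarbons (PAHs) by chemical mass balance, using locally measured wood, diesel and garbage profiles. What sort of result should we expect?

People often worry about separating kiln smoke from wood smoke, but you have no kilns.

Your short source list does resemble a troublesome one. A fit that excludes a real contributor pushes its signal into the remaining terms. Where gas or LPG is burned, omitting it can raise garbage by about half despite triphenylbenzene, probably by reassigning its PAHs, even though gas supplies only 1–2% of the carbon.

That requires gas emissions in the sampled air. Your island burns none, and your winds come off clean ocean, so zero is the right value.

Expect a garbage estimate with the ordinary measurement and profile uncertainties, and no inflation from missing gas. Some carbon may remain unapportioned. Run your three profiles as planned, fit triphenylbenzene together with the PAHs and alkanes, and report the result with its usual uncertainty.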